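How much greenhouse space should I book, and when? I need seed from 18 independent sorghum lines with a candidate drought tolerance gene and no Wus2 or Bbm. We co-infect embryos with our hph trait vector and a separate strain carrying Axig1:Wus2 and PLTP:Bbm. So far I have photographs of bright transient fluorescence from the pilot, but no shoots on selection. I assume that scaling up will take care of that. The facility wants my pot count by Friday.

**Best answer:** Make the booking conditional on changing your second strain, because the present one may leave every pot empty.

Your lines must come from cells that took up the trait without the morphogenes. Such cells rely on WUS protein supplied by nearby cells. Axig1 is weak, and although it serves when a cell makes WUS for itself, it probably supplies too little for neighbours. Get a vector in which the strong PLTP promoter drives Wus2 as well as Bbm. Bright transient signal says nothing about whether regeneration will follow.

The explanation rests on limited evidence, so keep a few plates with the old vector alongside the new one as a check. Then proceed as follows.

1. Calculate embryos as events needed divided by usable events per embryo. At a provisional 10%, you need 180. Plan on 360 to cover bad batches and poor expression.
2. Use thymidine-auxotrophic LBA4404 with an accessory virulence plasmid. Adjust each culture to OD550 0.7 with 200 µM acetosyringone and 0.005% Silwet, then combine trait and morphogene cultures 9:1.
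3. Infect embryos of 1.5–2 mm for five minutes, with single-culture controls.
4. Allow seven days of dark co-cultivation at 24°C and seven days of rest. Mature with 20 mg/L hygromycin until shoots appear, and root without it.
5. Test for trait, marker and morphogenes by PCR. Throw out escapes, which may reach a fifth of plants, and morphogene carriers, which may be up to half of the positives.
6. Compare junctions among plants from each embryo by adaptor-ligation PCR, with wild type to expose background bands. Counting plants can inflate your event total more than twofold.

Provisionally book 36 pots, one per expected event, so that you can choose 18 good expressers. Your trait and genotype may yield fewer, so confirm the number and date once the first batch has been genotyped.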